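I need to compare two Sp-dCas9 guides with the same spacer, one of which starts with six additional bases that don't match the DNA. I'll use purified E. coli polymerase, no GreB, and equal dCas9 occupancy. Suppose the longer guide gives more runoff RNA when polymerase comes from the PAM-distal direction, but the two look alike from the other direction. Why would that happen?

That is the known behavior of an unpaired six-base 5′ tail: it weakens the distal block and spares the proximal one. The cause is unsettled. The tail might help peel the guide off the DNA as polymerase pushes in, or it might partly collapse the hybrid beforehand. Neither idea has been tested, and my runoff bands couldn't separate them. Either way, I'll drop the extra bases. If I need a tighter distal stop, I'll add a 5′ reverse complement of the guide's first six or seven bases and check it at my target.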